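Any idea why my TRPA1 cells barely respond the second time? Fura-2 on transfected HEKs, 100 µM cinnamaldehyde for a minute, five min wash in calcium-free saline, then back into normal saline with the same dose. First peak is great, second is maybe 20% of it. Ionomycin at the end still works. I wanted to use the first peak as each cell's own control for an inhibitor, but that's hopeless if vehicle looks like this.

This looks like ordinary TRPA1 desensitization. Calcium entering during the first response potentiates and then inactivates the channel, and removing it afterward doesn't quickly undo that. Cinnamaldehyde also acts covalently, so five minutes may not reset the channels. Ionomycin shows that the dye still responds, but says little about TRPA1.

I'd switch to one application per coverslip. Preincubate with inhibitor or matched vehicle for five minutes, then add cinnamaldehyde near its EC50 with the treatment still present. A pilot from 10 to 300 µM should locate that. Interleave conditions over at least three transfections, select cells by a fluorescent transfection marker, and normalize coverslip means to that day's vehicle. Include 10 µM HC-030031 or 1 µM A-967079 as a positive control.

If you want to keep the paired design, try these in order:

1. Reduce the first stimulus to 20 to 30 µM for 20 to 30 seconds, and wash for 10 to 15 minutes. Less calcium entry should mean less desensitization.
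2. Wash in normal saline, or restore calcium at least two minutes before the second dose. At present calcium and agonist return together, so entry through store-operated channels or still-active TRPA1 can contaminate that peak. One run restoring calcium without agonist will show how much.
3. Try a noncovalent agonist such as carvacrol, starting around 100 µM. It washes out more readily, although it can still desensitize, and inhibitor potency may differ between agonists.

Run a few vehicle coverslips first. You don't need full recovery, since a reproducible second peak around 70% of the first lets you compare that ratio between inhibitor and vehicle. If it stays low or erratic, use single applications.

Also check that the first peak sits well below the ionomycin maximum, because saturated Fura-2 will hide partial inhibition. Make the cinnamaldehyde dilution fresh each day, as it oxidizes.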